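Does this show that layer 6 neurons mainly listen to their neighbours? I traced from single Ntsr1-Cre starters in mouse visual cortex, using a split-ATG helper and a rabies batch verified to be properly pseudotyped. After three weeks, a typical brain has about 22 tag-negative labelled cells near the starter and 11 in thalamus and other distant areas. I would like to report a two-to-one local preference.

Run several identically injected no-Cre mice for the same three weeks before claiming that. Despite both your precautions, leaked TVA can admit tracer into nearby cells that never stain for the tag. They can rival one starter's local inputs in number, while distant regions stay clean. Confirm that pattern in your controls, then calculate (mean local − mean control local)/mean distant. Repeat for each brain, subtracting the highest control count, and claim a local preference only if it survives. Eleven background cells would erase yours. Until then, two-to-one is an upper estimate.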